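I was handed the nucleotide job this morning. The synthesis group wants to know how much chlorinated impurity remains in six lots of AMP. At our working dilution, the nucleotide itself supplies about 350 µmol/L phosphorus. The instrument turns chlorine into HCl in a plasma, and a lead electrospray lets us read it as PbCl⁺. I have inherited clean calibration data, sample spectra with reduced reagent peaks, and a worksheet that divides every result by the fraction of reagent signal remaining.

That worksheet assumes a reagent ion is useless once converted, and I doubt that for lead. The AMP will give phosphoric acid, which makes PbH₂PO₄⁺, and that ion can probably still exchange its phosphate for chloride. The reagent peaks should fall about three times as far as the chlorine response, so the worksheet would make every lot look dirtier than it is.

Is lead the metal I want? Aqueous formation constants are a useful guide here. I will list multiply charged metals with a first chloride log K above 1 and above the nitrate value. I will check nitrite because the plasma produces HNO₂, and drop strong hydrolyzers because they yield few reagent ions. Then I will compare sensitivity and reactivity, meaning sensitivity divided by total reagent intensity with hydrates counted. Bismuth and cadmium should be reactive too, but I expect lead to give the most signal.

The essential job is measuring what happens to chlorine itself. I will hold a chlorine standard constant and add chlorine-free phosphate at 0, 125, 250, 350 and 500 µmol/L. Each level gives me S, the response relative to the clean standard, and f, the surviving share of the original reagent ions. A wide scan will show which new lead ions appear. Seeing PbH₂PO₄⁺ will not prove that it reacts, but my correction does not depend on that explanation.

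For intermediate levels I can fit S ≈ f + α(1 − f), with α describing how reactive the converted ions appear relative to the originals. Something around 0.7 is plausible, but the equation is unvalidated and I need my own fit.

I will then change the worksheet to divide by S. I also need blanks, because chloride in the lead electrolyte could hide a trace impurity. Real matrices and phosphorus beyond about 500 µmol/L are untested, so I will keep the present dilution and check spike recovery in every lot before reporting.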